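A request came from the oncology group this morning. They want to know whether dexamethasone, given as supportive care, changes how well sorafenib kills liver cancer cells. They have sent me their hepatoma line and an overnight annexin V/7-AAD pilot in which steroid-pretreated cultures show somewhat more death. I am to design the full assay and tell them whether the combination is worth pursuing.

The standard design would be a dose series at one endpoint, but that assumes the steroid acts in the same direction throughout. In kidney tubular cells given erastin, dexamethasone can increase early death and still leave more survivors later. Lower glutathione seems to be outweighed by receptor-dependent ferritin induction and a smaller labile iron pool. If that happened here, I could recommend a combination that preserves tumor cells.

So I'll spend my wells on time points first, from the earliest death until sorafenib alone has killed most cells, with one fixed pretreatment. Each replicate at each time gets a ratio: the double-negative fraction with the combination divided by that with vehicle and sorafenib. I'll call it reversal only if values below 1 give way to values above 1 and treatment interacts with time.

Sorafenib can kill by other routes, so I need ferrostatin-1 and deferoxamine rescue. I'll also follow labile iron, ferritin and glutathione early and late, including with steroid alone. One kidney line cannot predict hepatoma behavior, and the mechanism is unproven. Any late protection gets a ferritin knockdown test.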